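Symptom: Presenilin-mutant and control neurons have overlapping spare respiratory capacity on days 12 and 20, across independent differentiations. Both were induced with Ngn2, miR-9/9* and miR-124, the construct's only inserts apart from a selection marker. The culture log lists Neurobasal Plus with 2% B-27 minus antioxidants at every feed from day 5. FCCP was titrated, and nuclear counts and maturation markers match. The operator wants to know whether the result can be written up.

Assessment: Yes, report that no difference was detected. A false negative is a concern when neurons have been maintained in standard B-27, whose antioxidants probably relieve the stress that separates mutants from controls. It is also a concern when Ngn2-only cultures are tested at day 12 and never again. Here, the log shows that those supplement antioxidants have been absent since day 5, and the measurements extend to day 20 in faster-maturing cells. Neither explanation applies, so another medium change is unnecessary.

Action: Complete the normal analysis. For each well, take the rate after rotenone and antimycin A away from the last baseline rate and from the FCCP rate. Divide the corrected FCCP value by the corrected baseline. Summarize by line and differentiation, and give the genotype difference with a confidence interval, so that readers can see how large a deficit remains plausible.

Limits: State the medium and assay days, and confine the conclusion to these lines. This phenotype is not found consistently across laboratories, so check additional clones before generalizing to the mutation.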